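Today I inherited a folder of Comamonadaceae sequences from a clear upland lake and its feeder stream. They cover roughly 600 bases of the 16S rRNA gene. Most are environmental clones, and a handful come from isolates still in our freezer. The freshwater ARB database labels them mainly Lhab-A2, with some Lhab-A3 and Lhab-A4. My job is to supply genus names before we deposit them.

These sequences arise by copying part of a slowly changing gene, so neighbouring genera differ at only a few of the positions I have. Their labels come from references that were themselves aligned and grouped. Small errors there can pass straight to my sequences, and neither bootstraps nor another tree program would expose them. Lhab-A2 in particular appears to unite *Limnohabitans* lineage LimD with a *Polaromonas*-related lineage. I don't know how often that misleads, so I'll check ours.

First, I'll export references spanning all three tribes and add near-full-length sequences of cultured *Limnohabitans*, *Polaromonas*, *Rhodoferax*, *Curvibacter* and every other nearby genus. Misfiled references need their real relatives present.

Second comes the essential move. I'll discard all gaps and realign the references along with our sequences in MAFFT. Correcting the entire alignment against predicted helices would also do.

Third, I'll let the data select a model, perhaps GTR+Γ+I, and infer maximum likelihood and Bayesian trees.

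Fourth, I'll repeat this with the original alignment and with everything shortened to our 600 bases. I'll believe groups that hold their support at both lengths once realigned.

Fifth, I'll see whether each tribe remains one clade and, if it divides, which side ours take.

Sixth, I'll inspect any probe sites we cover. Within Lhab-A2, the *Limnohabitans* side has both R-BT065 and Rho-BAL47 targets, and the other side has neither. I mustn't reject Lhab-A3 for lacking R-BT065, because that is normal for LimA.

Seventh, I'll enter a genus only where stable placement and available signatures agree. The rest, including Lhab-A4, get the family plus their database label. Coming from the cold stream won't decide anything, and I'll note that LimD was defined without cultures.

For the isolates, I'll also check the tree against the more variable 16S–23S spacer, watching for differing operon copies. Even a close match won't tell me that they use the same substrates.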